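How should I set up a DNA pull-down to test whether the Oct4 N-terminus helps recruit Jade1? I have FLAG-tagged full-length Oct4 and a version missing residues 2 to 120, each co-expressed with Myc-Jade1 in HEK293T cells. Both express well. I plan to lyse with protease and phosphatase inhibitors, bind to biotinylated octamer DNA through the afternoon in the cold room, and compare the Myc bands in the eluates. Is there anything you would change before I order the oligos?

The most important change is to add a proteasome inhibitor. Oct4 without its N-terminus can be selectively degraded in lysate during binding, even in the cold with an ordinary cocktail. You would see less Jade1 and conclude that the N-terminus recruits it. An early input would look fine, and no normalization can rescue a bait that is mostly gone.

1. Dilute a 10 mg/mL DMSO stock of MG-132 1:500 into lysis buffer just before use. This gives 20 µg/mL, or about 42 µM. Keep your other inhibitors.

2. Treat all lysates alike, including a Jade1-only control, and maintain that concentration in dilution and binding buffers.

3. Run a pilot with MG-132 and with DMSO alone. Take equal portions of the whole suspension, beads included, when binding starts and ends. Blot for FLAG and Myc.

4. Calculate survival as final signal divided by starting signal. If either Oct4 construct or Jade1 falls well below one, shorten the incubation or adjust the inhibitors before proceeding.

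5. Order the MORE element, which binds Oct4 dimers and supports Jade1 recruitment better than the simple octamer. Bind for four hours at 4 °C in 100 mM KCl, then wash three times at the same salt concentration.

6. Measure Jade1 in every input. Full-length Oct4 can lower co-expressed Jade1, making the truncation look better by comparison. Calculate bound Jade1 divided by input Jade1, subtract the same ratio for the Jade1-only control, and compare at similar Oct4 recovery. If inputs differ greatly, express Jade1 separately and add equal amounts.

The evidence for this protection is thin and concerns a single construct, so the extent of loss and the lowest effective dose are unknown. Trust your pilot. MG-132 also inhibits calpains and some cathepsins, so rescue will not identify the protease, and adding it at lysis cannot replace protein already lost inside cells.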